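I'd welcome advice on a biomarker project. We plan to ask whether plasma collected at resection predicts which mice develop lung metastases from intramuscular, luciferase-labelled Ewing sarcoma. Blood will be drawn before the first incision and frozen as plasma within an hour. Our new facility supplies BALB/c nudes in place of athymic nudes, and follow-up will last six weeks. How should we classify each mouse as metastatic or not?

People usually worry that surgery will spill tumour material into the sample, but you're bleeding beforehand. Think instead about your reference standard, since the handy one, light output, registers cells only when enough are gathered together, and you're changing the environment in which they multiply. With any such threshold, thinly distributed material reads as nothing. Plant biologists meet this when autophagy stalls: proteins look soluble under the microscope while fractionation finds them on membranes, possibly ones too small to show as spots.

For you, mice with minute deposits would be labelled disease-free. A marker that correctly picked them out would seem riddled with false positives, and you might drop it.

Your new host is one where this can occur. Metastases that are readily luminescent in athymic nudes can all fall below detection in BALB/c nudes, even in excised lungs, while around 60% of mice still have them. They probably just grow more slowly. Other groups get varying results, so verify it in your first ten animals by imaging before fixation and counting how many histology-positive lungs glowed.

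Classify by histology throughout. Fix every lung, examine evenly spaced H&E sections, and settle doubtful foci with a human tumour marker. Cut deeper into negative blocks, sampling more densely if new foci appear, and set your cohort size from the histological incidence.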